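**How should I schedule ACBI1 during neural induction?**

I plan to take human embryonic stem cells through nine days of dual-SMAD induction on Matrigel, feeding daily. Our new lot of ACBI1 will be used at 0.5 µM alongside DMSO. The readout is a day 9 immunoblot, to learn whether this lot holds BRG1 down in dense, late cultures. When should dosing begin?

**Best answer**

You're removing a regulator around the time cells receive a fate signal, which can make the starting day decisive. Cells may respond before the protein, or its influence on chromatin, has gone. That is probably why ACBI1 begun 24 hours before induction yields neural crest and dorsal markers, while ACBI1 begun at induction doesn't. Anyone testing fate should deplete first, then vary start and washout separately.

Your cells may well make their early choice under BRG1's influence too. But you're asking whether the protein is depleted on day 9, and a few hours of activity more than a week earlier can't change that answer.

Simply add the compound with the induction medium on day 0 and renew it at every feed. Harvest both arms on day 9, load equal protein, and compare the BRG1 bands.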